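A tissue engineer would assume that high viability means a successful thaw. Yet cartilage microtissues thawed straight into serum-free medium can lose their surface cells, probably through osmotic stress, while the much larger living interior keeps the percentage high.

Microbiologists following growth by heat output can be similarly misled. An additive may raise the maximal growth rate while lowering apparent nutrient affinity, leaving the measured rate unchanged. Both figures blend parts that respond differently.

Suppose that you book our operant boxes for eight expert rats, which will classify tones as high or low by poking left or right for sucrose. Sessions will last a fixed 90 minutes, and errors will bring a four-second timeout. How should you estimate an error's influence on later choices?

Long sessions may contain several kinds of behaviour, and merging unlike parts dilutes or cancels whatever is peculiar to one. Attentive errors are your surface cells, easily swamped. Spells of ignoring the tone and favouring one port add an opposing term, like the falling affinity. In mice, such spells supply enough errors to make switching look like repetition. Suspect this in rats too.

Unlike a tissue's surface, engagement cannot simply be imaged, so we recommend a latent-state model as your primary analysis. Fit a GLM-HMM, which infers hidden states from choices, comparing one to four states on held-out sessions. Identify engaged states by their steep psychometric curves, assign trials at a posterior probability above 0.8, and fit seven lags of choice history separately for engaged and disengaged trials. Check both pooled and engaged results for contamination, which appears as positive error weights that barely decay and repetition that grows over consecutive errors.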